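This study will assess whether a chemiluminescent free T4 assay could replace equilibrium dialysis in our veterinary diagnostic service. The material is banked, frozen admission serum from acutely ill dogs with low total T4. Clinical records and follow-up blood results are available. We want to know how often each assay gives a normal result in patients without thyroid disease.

Eligibility will require thyroid results that normalised after recovery, two to four weeks after discharge, because low admission values cannot establish hypothyroidism.

We will not adopt the usual expectation of over 80% normal by dialysis, which is raised by including dogs with normal total T4. Planning will allow for about 40% to over 95%. That spread reflects limited, conflicting evidence and remains unexplained. We will check it against our laboratory's records for similarly ill euthyroid dogs with low total T4.

Because measurement conditions can greatly alter the proportion, both assays will use the same aliquot, thawed once, in one laboratory. Kits, reference intervals and storage times will be recorded.

Each dog will contribute one admission sample, and proportions will carry exact binomial intervals. A shortfall smaller than the lower reference limit multiplied by the coefficient of variation near that limit will count as borderline.

We will report classification agreement alongside Bland-Altman limits, since negligible mean bias can conceal conflicting classifications. Dialysis will not be presumed superior.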